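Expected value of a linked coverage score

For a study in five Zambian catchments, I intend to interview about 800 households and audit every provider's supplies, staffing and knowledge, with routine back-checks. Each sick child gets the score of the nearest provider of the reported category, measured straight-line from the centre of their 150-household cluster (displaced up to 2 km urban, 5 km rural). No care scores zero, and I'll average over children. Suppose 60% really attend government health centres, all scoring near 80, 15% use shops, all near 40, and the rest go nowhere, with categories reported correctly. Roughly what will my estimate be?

Your linkage uses the reported category to decide what kind of provider a child gets, and distance only to choose among providers of that kind. Displaced cluster centres will sometimes select the wrong health centre or shop, but that matters only if scores differ within a category. Here, any health centre gives about 80 and any shop about 40, so a wrong match barely changes the score. Children receiving no care score zero wherever they live.

Your estimate will therefore be about (0.60 × 80) + (0.15 × 40) + (0.25 × 0) = **54 out of 100**, essentially what exact linkage would give, with ordinary sampling error around it.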